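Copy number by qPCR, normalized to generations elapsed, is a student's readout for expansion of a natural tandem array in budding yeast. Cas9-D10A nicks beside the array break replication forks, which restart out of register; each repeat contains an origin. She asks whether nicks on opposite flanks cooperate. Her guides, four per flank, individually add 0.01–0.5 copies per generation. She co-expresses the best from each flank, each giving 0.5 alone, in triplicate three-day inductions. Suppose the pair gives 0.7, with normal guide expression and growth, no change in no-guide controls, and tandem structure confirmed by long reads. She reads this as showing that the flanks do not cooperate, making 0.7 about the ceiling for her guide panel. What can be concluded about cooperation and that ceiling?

The measurement itself looks credible. Normal growth and normalization to generations argue against a difference in division rate, normal guide expression argues against one guide being lost, and the controls and long reads support real tandem expansion. Taking 0.7 at face value, the pair beats either guide alone but falls short of the additive 1.0, subject to the spread of her triplicates. So this pair shows no synergy.

Extending that to the panel assumes that the best single guides make the best pair. That works when two agents act independently, or feed one saturating process, so that strengthening either never hurts. Is that true here? Because the repeats contain origins, forks can run outward to both flanks in the same S phase. Expansion then needs a broken end to restart on a usable template. With one nick, the other side of the array is intact. With two efficient nicks, the same array may often be broken at both ends, or the sister needed for repair may itself be damaged. Those events could abort expansion or delete repeats, and qPCR reports only the net gain. Normal bulk growth would not exclude this, since a repaired, shorter array can be perfectly viable.

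The strongest guides could therefore be the ones that interfere most, while a weaker partner might assist with fewer simultaneous breaks. The outcome may also depend on which strand is nicked and how far from the array, which a ranking of single guides cannot reveal for pairs. None of this is demonstrated, and simple saturation near 0.7 remains possible, but one pair cannot tell these explanations apart. Even a guide giving 0.01 alone could behave differently when the opposite flank is nicked.

She can conclude that this particular pair is apparently less than additive, but neither that the flanks cannot cooperate nor that 0.7 is the ceiling. With only sixteen cross-flank pairs, she should test them all alongside the single guides, comparing each with the sum of its singles for cooperation and with 0.7 for the ceiling.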